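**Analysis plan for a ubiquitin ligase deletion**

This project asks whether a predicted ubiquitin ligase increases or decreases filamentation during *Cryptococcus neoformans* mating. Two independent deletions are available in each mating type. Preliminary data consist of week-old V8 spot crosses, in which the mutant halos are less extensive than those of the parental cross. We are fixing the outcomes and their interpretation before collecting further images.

Primary outcomes will be onset and interior filaments per cell in diluted, density-matched crosses spread thinly on V8 slides. Imaging will begin near 8 hours, before wild type filaments appreciably, and recur at 18 and 44. Earlier, greater mutant filamentation will indicate repression, while delayed, reduced filamentation will support promotion. Halo size will not determine direction, because losing a repressor can produce a quick start followed by a small halo. As evidence across laboratories is mixed, we will test for that disagreement using companion spots.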